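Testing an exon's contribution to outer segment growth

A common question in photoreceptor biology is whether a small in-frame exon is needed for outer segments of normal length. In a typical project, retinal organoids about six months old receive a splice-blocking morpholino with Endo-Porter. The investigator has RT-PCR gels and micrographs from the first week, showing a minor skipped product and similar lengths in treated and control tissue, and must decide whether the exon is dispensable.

These measurements come at the end of a chain: oligo enters the tissue, new RNA replaces old, protein turns over, and structure changes. In mature organoids, even the RNA response can take weeks. One low dose may give about one-third skipping at a month, and weekly doses more than half. Normal morphology in week one therefore says little, because most transcripts still contain the exon.

Design the test as follows.

1. Dose near 10 µM, checking lactate dehydrogenase release. Toxicity from roughly 25 µM upward can confound morphology.
2. Run single and weekly schedules, each with control oligo in organoids of equal age.
3. Follow percent skipping, 100 × skipped / (skipped + full-length), for at least four weeks. Remedy a shortfall with time or further doses first.
4. Measure outer segments at week four or later.
5. Assay total transcript and protein. Even in-frame skipping can reduce protein, so compare with a knockdown of all isoforms before crediting the exon.

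This timing is not established across exons or cell lines, and step 3 serves to verify it locally.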